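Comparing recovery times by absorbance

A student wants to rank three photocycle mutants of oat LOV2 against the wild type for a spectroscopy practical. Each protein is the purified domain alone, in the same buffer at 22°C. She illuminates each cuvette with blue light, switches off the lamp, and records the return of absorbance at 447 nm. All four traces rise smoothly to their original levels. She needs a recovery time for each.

When LOV2 cages an enzyme, recovery mutations often raise dark activity and may change deactivation far less than expected. Reports are mixed, so check any such fusion directly. These cuvettes, however, contain only the domain. There is no enzyme to leak, and absorbance reports exactly the process of interest.

The usual analysis therefore applies. Fit each trace to A(t) = A∞ − ΔA·exp(−kt), where A∞ is the final absorbance and ΔA is the amplitude. Inspect the residuals, report 1/k as the recovery time at 22°C, and rank the proteins accordingly.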